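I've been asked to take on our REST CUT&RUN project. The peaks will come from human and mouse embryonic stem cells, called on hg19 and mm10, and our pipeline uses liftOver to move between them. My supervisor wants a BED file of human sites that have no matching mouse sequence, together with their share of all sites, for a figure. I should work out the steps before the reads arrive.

Changing the assay doesn't change the mapping job, since I'm still passing intervals through a genome alignment. With REST ChIP-seq peaks, about half of what permissive liftOver drops can be placed by the EPO multispecies alignment. That is reason enough to ask both sources about my peaks and measure my own recovery.

I'll set minMatch to 0.1, then search an EPO release built on these assemblies, counting one base opposite a mouse base as success. Only peaks rejected twice belong in the BED file.

I can't take the rescued positions on trust. I'll sample a few hundred liftOver rejects and some mapped peaks, and hold both sources to 10% aligned. Plenty of rescues with matching neighboring genes, plus agreement on shared peaks, means I keep the union. Very few rescues means liftOver will do. Disagreement or scrambled gene order means trying a tighter cutoff.

For the figure, I'll divide the number of peaks left without an accepted placement by the total, and export exactly those peaks.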